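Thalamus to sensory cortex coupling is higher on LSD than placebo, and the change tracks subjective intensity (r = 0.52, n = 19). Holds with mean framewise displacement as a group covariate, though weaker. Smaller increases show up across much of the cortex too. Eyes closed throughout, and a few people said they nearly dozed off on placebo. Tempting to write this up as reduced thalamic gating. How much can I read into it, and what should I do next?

You can report increased thalamocortical BOLD coupling, but reduced gating is only a hypothesis, since correlation doesn't establish direction. Your r is also imprecise (95% CI roughly 0.09 to 0.79).

- Test drowsiness first, because it lowers thalamocortical coupling, so placebo could drive the difference. Exclude the sleepy participants and compare early with late scan segments.
- Check specificity by comparing sensory with other cortex, with and without global signal regression.
- Censor frames above about 0.2 mm displacement and match retained data across conditions, since a group covariate leaves motion artefact behind.
- Compare results with and without ICA denoising, since drug-related artefacts can survive tissue and physiological regression and mimic increased coupling. If phase-randomised copies of the ICA regressors shrink the effect equally, suspect nonspecific signal loss.

If a sensory effect survives, recheck the intensity correlation leaving out one participant at a time, then probe direction with spectral DCM. Otherwise, describe a widespread change that may partly reflect arousal, physiology or motion.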